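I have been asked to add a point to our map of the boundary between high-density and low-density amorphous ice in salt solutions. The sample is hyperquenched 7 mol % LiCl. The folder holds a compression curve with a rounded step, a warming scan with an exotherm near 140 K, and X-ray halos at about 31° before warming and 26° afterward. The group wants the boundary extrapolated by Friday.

Such data arise from a polyamorphic transition, but also when a salty glass softens and sheds its densification. At this composition I suspect relaxation, which would leave no point to plot.

I need to scan pressure-annealed material just past the exotherm, anneal at 128 K for 30 minutes, cool and rescan. A separate first-scan glass transition near 120 K would support polyamorphism. One large transition near 140 K in both scans, matching a concentrated solution, would indicate relaxation. The rescan alone cannot decide. Labs disagree, so I will also check diffraction during warming for coexisting halos or smooth drift.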